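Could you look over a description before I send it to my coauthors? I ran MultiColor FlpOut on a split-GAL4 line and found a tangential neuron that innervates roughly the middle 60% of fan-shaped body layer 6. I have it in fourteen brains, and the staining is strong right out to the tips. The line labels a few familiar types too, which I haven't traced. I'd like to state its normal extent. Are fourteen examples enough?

All fourteen share a driver, and a driver can apparently shorten the arbors it labels. Strong staining cannot show that they grew normally. Evidence for this effect is thin, so test your own line.

Trace those familiar types and compare their arbor width, divided by layer width, with the same types in other lines. Shortening across several implicates yours. Then find your neuron by soma and tract using a driver sharing neither hemidriver, keeping the reporter and protocol unchanged. Report the extent seen there. Until then, call 60% specific to this line and possibly an underestimate.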